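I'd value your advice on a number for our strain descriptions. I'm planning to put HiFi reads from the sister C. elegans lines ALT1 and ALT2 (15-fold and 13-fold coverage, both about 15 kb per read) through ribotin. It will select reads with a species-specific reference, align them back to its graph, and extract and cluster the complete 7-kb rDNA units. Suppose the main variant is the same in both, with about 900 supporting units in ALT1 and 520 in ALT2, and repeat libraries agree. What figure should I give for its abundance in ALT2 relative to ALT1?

Let's follow one rDNA unit from worm to count. It sits in a tandem array, gets sheared into a fragment, and is sequenced. Its chance of appearing rises with sequencing depth, so we divide that out first: 900 over 15 is 60 for ALT1, and 520 over 13 is 40 for ALT2.

Our unit only counts if both its ends lie within one read. For a 7-kb unit on 15-kb reads, that happens for roughly (15 − 7)/15 of the coverage, or a little over half. This is a large loss, but the unit faces the same odds in either line. Erasing the difference would require ALT2's recovery to be a third lower, which would mean reads of roughly 11 kb rather than 15.

Next it meets read selection, alignment and clustering. Could ribotin treat it differently depending on its strain? That would be plausible if one line's units were divergent enough to be missed or split into another cluster. Here the main variant has the same sequence, meets the same reference, and has hundreds of accurate observations in each line. Losing an extra third in ALT2 alone is unlikely, and the agreeing libraries also argue against a preparation accident.

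We should report the main variant in ALT2 at about 0.67 times its ALT1 abundance, or roughly one third lower, normalized to genome coverage. The raw ratio of 0.58 overstates the drop, and 60 and 40 are normalized support values rather than absolute copy numbers.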